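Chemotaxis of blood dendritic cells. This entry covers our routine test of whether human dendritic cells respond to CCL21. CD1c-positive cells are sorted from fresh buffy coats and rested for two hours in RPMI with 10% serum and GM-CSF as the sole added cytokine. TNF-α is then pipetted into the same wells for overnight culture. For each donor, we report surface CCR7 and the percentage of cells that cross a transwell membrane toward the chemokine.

1. Add TNF-α directly to the resting cultures, as usual. Thorough washing beforehand is needed when dendritic cells have been grown from monocytes in IL-4 and will mature with TNF-α alone, because leftover IL-4 suppresses CCR7 and migration. These cells came straight from blood and received neither IL-4 nor the similarly acting IL-13. There is none to remove, and extra spins would only lose scarce cells.
2. Collect the entire contents of each well the next day and count live cells. Blood dendritic cells can die quickly in culture, and counting dead ones as input understates migration.
3. Stain a sample for CCR7 and CD83. This lets you relate movement to receptor expression and maturation.
4. Load equal numbers of live cells above CCL21 and above medium alone, because some cells cross without any attractant.
5. Subtract the medium-only count from the CCL21 count, divide by the number loaded and multiply by 100. Report this percentage separately for each donor, since responses differ between people.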